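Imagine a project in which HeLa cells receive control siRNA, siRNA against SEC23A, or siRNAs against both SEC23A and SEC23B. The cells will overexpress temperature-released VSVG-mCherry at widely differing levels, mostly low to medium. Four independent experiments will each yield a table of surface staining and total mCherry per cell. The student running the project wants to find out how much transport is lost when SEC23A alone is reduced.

**1. How should the student calculate the loss?**

Retain healthy, mCherry-positive cells, including the brightest and those lacking surface stain, and rule out detector or antibody saturation. Divide background-corrected surface signal by background-corrected mCherry. Choose common mCherry bins before comparing treatments. For each bin and experiment, calculate loss = 1 − (knockdown mean ÷ control mean). Check that expression matches within bins and that shifting the boundaries preserves the conclusion.

**2. If the double knockdown shows clearly in an overall mean, why not use that mean throughout?**

Depleting both paralogs holds VSVG in the ER, a block strong enough to show without binning. The single knockdown is milder and uneven. On limited evidence, it costs roughly a tenth of transport in the modest majority and nearly a third in bright cells, so averaging understates the latter.

**3. Would a larger loss in bright cells prove that SEC23B is overloaded?**

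No. Overload is one possibility, but bright cells might also differ otherwise, for example in ER stress. The student should report each bin's loss and leave the cause open.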